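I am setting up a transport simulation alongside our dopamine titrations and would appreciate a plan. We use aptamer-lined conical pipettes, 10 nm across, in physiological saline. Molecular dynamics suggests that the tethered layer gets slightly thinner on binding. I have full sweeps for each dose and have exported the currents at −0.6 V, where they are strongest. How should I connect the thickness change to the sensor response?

Fitting the strongest current assumes that binding scales conductance equally at both polarities, which fails in these pores. Contraction concentrates charge, boosting the high current and suppressing the low current. It probably also hinders ion motion, suppressing both. You have exported the branch where the effects largely cancel.

Export the low-current branch near +0.5 V instead, and calculate its fractional change from blank. Expect a decrease, roughly a tenth at saturation. Determine the working range from your doses, as the plateau may arrive well below the solution dissociation constant.

Model a charged, ion-permeable coating about 5 nm thick, keeping your actual pore radius. When thickness goes from h0 to h, change both charge density, ρ = ρ0·h0/h, and diffusivity within the coating, D = D0·h/h0. Charge alone underestimates the decrease. The diffusivity relation is an assumption, so seek qualitative agreement.

Finally, check that log10(|I(+V)|/|I(−V)|) starts near −0.5 and falls with dose while the negative current changes little. A scrambled-sequence pipette should stay flat. Recheck both polarities if salt, geometry or surface charge changes.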